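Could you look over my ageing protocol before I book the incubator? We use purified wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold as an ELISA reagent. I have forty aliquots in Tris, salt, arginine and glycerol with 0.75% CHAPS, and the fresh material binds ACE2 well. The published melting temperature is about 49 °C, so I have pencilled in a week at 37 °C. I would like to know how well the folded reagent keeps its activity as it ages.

Move the hold down to about 25 °C until you have a melting curve in your own formulation. The 49 °C value applies without detergent. In 0.75% CHAPS this construct melts near 37 °C, so roughly half your protein would be unfolded from the outset. Even a mild detergent can favour unfolding, probably by binding exposed hydrophobic surfaces.

CHAPS is the likely but unproven cause of that 12 °C gap, since pH and salt may also differ between the values. Labs working on other proteins report shifts in both directions, so check yours as follows.

1. Trace any melting temperature (Tm) you borrow, and confirm that the construct and detergent concentration match.

2. Record tryptophan fluorescence from 20 to 95 °C in your final buffer and in a control lacking only CHAPS. Plot the barycentric mean wavelength, which is the intensity-weighted average emission wavelength. Tm is the steepest point of the first transition. Also mark where the curve leaves its baseline.

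3. Incubate below that onset, starting 10–12 °C under Tm. For two-state unfolding, the unfolded fraction is 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), with temperatures in kelvin and R = 8.314 J/mol/K. An illustrative unfolding enthalpy ΔH of 300,000 J/mol gives 13% unfolded at 5 °C below Tm and 2% at 10 °C below.

4. On days 0, 1, 3 and 7, compare ACE2 binding with an aliquot kept at −70 °C. An early fall suggests the hold is too warm. Steady binding alone cannot prove the protein stayed folded, because it may refold on cooling.

Do not take an absence of aggregates as reassurance, since binding can decline weeks before they appear. Switching to a stabilised version would not make 37 °C comfortable either. The mutations add only 5–6 °C, bringing Tm to about 43 °C in CHAPS.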